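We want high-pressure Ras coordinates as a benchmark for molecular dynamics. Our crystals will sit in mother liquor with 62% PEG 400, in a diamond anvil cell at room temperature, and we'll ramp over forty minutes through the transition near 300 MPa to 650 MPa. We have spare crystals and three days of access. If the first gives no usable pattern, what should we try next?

Look at the uninterrupted passage from one conformation into another. A crystal stays ordered only while its molecules match, and a lattice rushed through a switch probably hasn't time to keep them matching. With Ras, a blank pattern is the expected outcome of your ramp. Repeating it would use up your spares and could persuade you to drop an attainable benchmark.

You might think of ramping more gently or waiting for recovery at 650 MPa, but neither is an established fix. What works for these crystals is an overnight stop well short of the transition. Park a fresh one near 200 MPa on your first evening, leave it for 12–16 hours, and persevere even if its reflections fade somewhat. Verify the pressure in the morning, then ascend, perhaps by 50 MPa every 5–10 minutes, an untested but sensible rate. Record your benchmark data when pressure and cell dimensions hold steady.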